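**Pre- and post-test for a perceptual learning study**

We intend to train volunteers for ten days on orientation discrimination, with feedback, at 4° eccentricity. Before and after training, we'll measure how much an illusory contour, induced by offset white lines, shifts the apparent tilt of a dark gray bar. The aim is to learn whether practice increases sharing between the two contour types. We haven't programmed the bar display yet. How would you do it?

**Best answer**

You are treating carry-over between two stimuli as a measure of shared processing, yet one of them brings its own texture. Carry-over also reflects whether the texture is still there at test. Nobody knows exactly why, although adaptation might be stored partly in relation to its surroundings.

Without the white lines, your measure will tend to run low on both days. A real training effect could be missed, and any increase might only mean that observers had become less affected by the background change.

Make the inducers the template for your test, because a blank field can hide the transfer you want to track. Reproduce their orientation, thickness, spacing and luminance in the same aperture, leave out the offsets, and shift them by half a spacing. Put the bar on top. On both days, also test uniform gray and short orthogonal lines at the same mean luminance, so that you can see whether the matched advantage itself changes. Collect new unadapted baselines for every background each time, since training may alter biases.

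The benefit of matching is established only for black bars, and in few observers. Pilot your dark gray bar on all three backgrounds before training anyone, and switch to black if it gives no measurable transfer.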